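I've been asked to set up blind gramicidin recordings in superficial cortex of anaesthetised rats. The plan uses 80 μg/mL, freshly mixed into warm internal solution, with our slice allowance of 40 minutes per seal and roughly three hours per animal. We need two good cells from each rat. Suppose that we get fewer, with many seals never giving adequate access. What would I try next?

My instinct would be to wait longer, but I'd be stretching a deadline that was never measured in this preparation. If a process either works promptly or doesn't work, extending the deadline just reduces the number of tries that fit into a day.

Going to an hour would leave room for three failed seals at most. My yield could fall further, and I might blame rat neurons for a problem made worse by my timetable.

In living mouse cortex, this recipe produces usable patches within about ten minutes, and those left above 100 MΩ reportedly never get there. The evidence is slim and the cause unknown, so for rats I can only suspect the same.

I'll therefore plot series resistance every 30–60 seconds from sealing, keeping the failures. If most fail, I'll remake the solution before touching the timing. I'll also follow a few patches that miss 100 MΩ at ten minutes through to 40. If rats resemble mice, none should become usable. In that case I'll change pipettes at ten minutes thereafter, keeping a longer limit only if late patches give real recordings.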